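Bulk fluorescence is meant to tell you how well virus-like particles have taken a chemical label. But I read that membrane vesicles purified alongside them can carry nearly all the dye. Imaging individual particles reveals which ones are labelled.

Weighing a cell as it enters division has a similar weakness. The gain gets called biosynthesis, although some can come from swelling, possibly through ion uptake. Blocking the swelling gives a fairer estimate. Both totals are named after just one contributor.

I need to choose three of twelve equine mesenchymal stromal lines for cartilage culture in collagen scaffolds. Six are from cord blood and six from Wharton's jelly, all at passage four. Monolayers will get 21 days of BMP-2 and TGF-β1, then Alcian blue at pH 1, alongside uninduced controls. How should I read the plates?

Blueness is another total, and anything else feeding it will flatter the part I want. Deposited matrix is my virus-like particle, and stained cell bodies are my vesicles or swelling. I could waste scaffolds on lines that deposit nothing. Having no inhibitor for the unwanted part, I must look.

Poor cartilage formers can stain as strongly as good ones, with the blue inside their cells. Before extracting anything, I'll image coded wells at 10× and 20×, pairing brightfield with phase contrast. A line passes only if blue between and beyond its cells reproducibly exceeds that in its uninduced control.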